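Read hastily, a dimmer reporter protein after prime editing means that the gene has been rewritten. Yet merely directing the editor's DNA-nicking enzyme to that gene can lower the protein, for unknown reasons. A control aimed nowhere misses this. The useful one goes to the same site but cannot write.

Cell counting has a counterpart. Mast cells in marrow cultures pick up antibodies regardless of specificity, probably through their granules. Against a tube lacking those antibodies, they appear to be other blood cell types. Against matched, irrelevant antibodies, the stickiness shows.

In both, the poor control removes too much, so side effects are counted as specific action. On to my own job.

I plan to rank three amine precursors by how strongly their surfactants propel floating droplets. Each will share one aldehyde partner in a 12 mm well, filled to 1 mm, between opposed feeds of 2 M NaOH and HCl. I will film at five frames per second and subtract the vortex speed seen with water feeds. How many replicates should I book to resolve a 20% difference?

My water run is the control aimed nowhere. Along with surfactant formation, it removes density contrast, salt and neutralisation heat. Whatever those do would be booked to each amine, inflating all three and perhaps making them look alike. More replicates would only measure that error more precisely.

Molar acid and base can turn paired vortices in this layer with no surfactant forming. Buoyancy is plausible but unproven. The droplets ride the circulation regardless, whereas their clustering depends on surfactant.

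So I need a pilot before choosing a number. For each amine, I will run the full mixture and omit each precursor in turn, keeping both feeds, depth and rate constant. I will score two-minute velocity averages and clustering separately, then set the replicate number from the scatter in whichever measure exceeds those controls.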